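Retinal pigment cells in fuel-free buffer show no change in their nitric oxide signal under red light. Add pyruvate and the signal rises with illumination, possibly because respiration is now fed. The general point is that cells tested with reduced provisions may seem unable to do something that they can.

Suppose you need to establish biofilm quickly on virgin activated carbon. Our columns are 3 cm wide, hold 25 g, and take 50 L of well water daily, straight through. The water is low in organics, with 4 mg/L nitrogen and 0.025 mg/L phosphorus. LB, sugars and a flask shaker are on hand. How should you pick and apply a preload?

Flask tests reduce provisions too, although the probable shortage is minerals rather than fuel. Sucrose would probably give only modest growth, its capacity hidden like that of the unfed cells, and you would mistakenly choose LB. Continuous flow can make up that shortage without supplements, letting strongly adsorbed sucrose give several times more biofilm.

1. Multiply concentration by flow and time, then divide by dry mass. Eight days give 64 mg nitrogen and 0.4 mg phosphorus per gram.
2. Check these against 1.2 and 0.26 mg. If your settings fall far short, increase flow.
3. Adsorb 24 mg sucrose per gram for 24 hours, rinse and pack.
4. Use the carbon near day eight, when biomass briefly peaks.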